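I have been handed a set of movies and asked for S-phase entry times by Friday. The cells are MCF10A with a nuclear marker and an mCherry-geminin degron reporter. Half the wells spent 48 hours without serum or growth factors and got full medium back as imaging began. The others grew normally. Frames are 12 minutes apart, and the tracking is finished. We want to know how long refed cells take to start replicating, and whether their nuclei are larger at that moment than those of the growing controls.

My first thought is to mark where mCherry turns upward and call that entry. But that bend reports APC/C-Cdh1 switching off. It roughly matches the start of replication in growing MCF10A, whereas in the first cycle after starvation EdU only becomes detectable about an hour later. Wouldn't slow fluorophore maturation make my call late? I might expect so, but the hour is counted from the visible rise. I would be measuring the refed nuclei too early and the controls on time, building a bias into the comparison.

So each condition needs its own offset, and I need one more plate.

First, I will fit F(t) = a + b·t + c·max(0, t − t0) around the beginning of each sustained rise to get the onset, t0. The same code must handle both plates, since changing the detector changes the offset.

Next, I will film refed and growing wells together. When plenty of cells are entering S phase, I will give EdU for 12 minutes, fix at once, and match the stained nuclei to their tracks.

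Then I will group cells by time from onset to fixation, in 24-minute bins with more than 50 cells each. For each condition, d is where median EdU climbs above that of reporter-low G1 cells and stays there. It should be near zero in the controls and hold up in a repeat. I will also view individual cells on a log axis, because medians can conceal early starters and very slow synthesis may go undetected.

Finally, time to entry is t0 + d − refeeding time, and I will read nuclear area at t0 + d.

If the plate isn't ready by Friday, I will add one hour to the refed cells only and label it an assumption. That figure has little replication behind it, and individual cells will scatter around it. The uncorrected column gets the heading "APC/C-Cdh1 inactivation."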